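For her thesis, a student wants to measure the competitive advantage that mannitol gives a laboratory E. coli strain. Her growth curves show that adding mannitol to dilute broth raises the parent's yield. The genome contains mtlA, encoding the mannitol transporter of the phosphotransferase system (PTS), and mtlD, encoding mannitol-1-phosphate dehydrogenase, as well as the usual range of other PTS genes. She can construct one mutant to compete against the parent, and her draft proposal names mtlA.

Question 1. Which gene is the safer target for stopping mannitol use, and why?

Answer. She should delete mtlD in frame, after mapping the pathway and checking that nothing else is likely to perform that step. The rule is to remove the first pathway-specific enzyme after uptake that lacks a substitute. PTS transporters overlap in specificity, so deleting mtlA could leave another transporter supplying MtlD. Such a mutant would still profit from mannitol and could mask much or all of the advantage. Support for this rule is limited, and bypass is not guaranteed for every sugar. An mtlA mutant would serve if growth tests excluded bypass under her conditions, but she would have spent her only deletion finding out.

Question 2. How can she tell whether her mutant is cleanly blocked, still feeding, or being harmed?

Answer. She should put washed cells in medium with mannitol as the sole carbon source, beside parent and carbon-free controls, and watch for about 72 hours. Slow growth can stay invisible for two days.

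She should also grow both strains in broth with and without mannitol and calculate R = area under the curve with mannitol / area without. Judged against replicate variation, a mutant R near one suggests a clean block. A higher R, particularly with acidification, suggests feeding. A lower R shows harm, which is a real concern because mtlD mutants can accumulate mannitol phosphate. In that case she should test lower concentrations for one that still helps the parent without inhibiting the mutant. She must also confirm normal growth on glucose and rescue by complementation.

Question 3. How should she run and report the competition?

Answer. She should mix the strains in dilute broth with and without mannitol, then divide each final mutant-to-parent ratio by its starting ratio. This index should be near one without mannitol. A lower index with mannitol reflects nutrition alone only if the mutant is uninhibited at that concentration. Otherwise she must report the combined effect of lost nutrition and mannitol sensitivity.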